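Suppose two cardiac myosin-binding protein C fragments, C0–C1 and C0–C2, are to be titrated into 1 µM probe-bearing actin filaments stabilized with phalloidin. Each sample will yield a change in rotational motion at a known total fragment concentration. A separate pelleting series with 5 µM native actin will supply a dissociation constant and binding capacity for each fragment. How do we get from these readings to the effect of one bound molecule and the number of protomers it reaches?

Most people would first calculate occupancy v, the molecules bound per protomer, from v = Bmax × L/(Kd + L). Free fragment is L = T − vA, where T is total fragment and A is actin. Substituting the lower A assumes that the constants hold in both mixtures.

The signal, however, comes from molecules actually bound. At low occupancy, the response is R ≈ ev, where e is the effect per molecule. If calculated occupancy is k times the true value, the inferred effect is R/(kv) = e/k. Likewise, if each molecule influences N protomers, a simple model gives R/Rmax = 1 − (1 − v)^N, or about Nv at low occupancy. The fit then returns roughly N/k. A directly observed plateau is unaffected.

A shared k would cancel in a ratio between fragments, but it is not shared. On rabbit skeletal actin at pH 8.0, k is about two for human C0–C1 and about one for C0–C2 below 10 µM. The cause is unknown. Correcting for ligand depletion should not be expected to help, because ignoring depletion inflates the original Kd and predicts too little binding on dilution.

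Since the equations cannot supply k, we must obtain v directly.

1. Cosediment each fragment with 1 µM actin, matching the rotation assay's probe, phalloidin, buffer and temperature. Use 200 µl to have as much actin as in 40 µl at 5 µM.
2. Span the entire titration. If working near physiological pH, check for bundling at high binding ratios.
3. Calculate v as moles of bound fragment divided by moles of actin in the pellet.
4. Overlay the calculated curve, and redo any earlier estimates where it departs from the data.
5. Plot R against measured v, and take e and N from that plot.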